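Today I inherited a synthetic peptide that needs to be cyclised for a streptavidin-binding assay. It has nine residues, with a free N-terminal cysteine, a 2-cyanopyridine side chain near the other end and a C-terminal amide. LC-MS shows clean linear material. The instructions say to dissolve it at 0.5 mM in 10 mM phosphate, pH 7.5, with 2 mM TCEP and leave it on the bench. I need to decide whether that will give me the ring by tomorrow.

Is there any reason to force this reaction? The sluggish case I know of is free cysteine condensing onto 2,6-dicyanopyridine attached to a protein. Getting both of those nitriles to react promptly takes 0.5 M aminothiol together with 300 mM NaCl. The charged carboxylate of the free amino acid may be responsible, though the electrostatic explanation is untested.

My aminothiol, however, is the first residue of the very chain that carries the nitrile. Its carboxyl group is tied up in a peptide bond, and the tether keeps the two partners close. There is also just one nitrile to convert. This is the ordinary cyanopyridine cyclisation, which goes readily in dilute neutral buffer.

I will follow the instructions as written, checking the pH once the TCEP is in. Extra salt is unnecessary, and free cysteine would only compete with ring closure. After a couple of hours I will look by LC-MS for the loss of 17 Da as ammonia, and I will purify once the linear peak has gone. Tomorrow looks realistic.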